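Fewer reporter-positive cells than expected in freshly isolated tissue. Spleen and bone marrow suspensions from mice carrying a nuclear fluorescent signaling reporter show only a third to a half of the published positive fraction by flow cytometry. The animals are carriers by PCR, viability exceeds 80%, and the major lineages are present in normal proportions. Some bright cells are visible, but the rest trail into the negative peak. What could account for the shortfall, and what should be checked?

My best bet is that dim positive cells are being lost in the background. Signaling reporters usually give a continuum, so the percentage depends heavily on instrument sensitivity and gate placement. The bright cells show that the reporter can work.

Check detection first, using a reporter-negative littermate stained with the full panel. Set gates within each lineage, because autofluorescent myeloid cells can push a shared gate above dim lymphocytes. For GFP or Venus, use 488 nm excitation with a filter near 530/30, run a voltage series, and compensate with the fluorescent protein itself rather than FITC. Include a reporter sample with only viability dye, since better separation there implicates your panel. Keep cells cold and unfixed, and run them promptly.

Next, make sure the comparison is fair. Match the published parent gate, age, strain background and zygosity. Routine PCR often cannot distinguish hemizygotes from homozygotes, and half the dose could bury many cells in the negative peak. Copy number qPCR will settle that, but check that homozygotes are healthy before breeding for them.

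The third candidate is transgene silencing or variegation, which can develop over generations while PCR stays positive. Run three to five carriers from different parents together, comparing a subset known to be uniformly positive, such as resting follicular B cells for Notch H2B-Venus. With that reporter, about half of marginal zone B cells and most plasma cells are normally dim, which can mimic silencing. A uniformly weak shift in every mouse suggests detection or gene dose. Bright and negative cells within a normally uniform subset, in proportions that vary by family, suggest silencing. In that case, screen blood and breed from the best expressers, or obtain fresh stock.

If it remains unclear, stimulate cells with a known pathway agonist for 24 to 48 hours and measure an endogenous target by qPCR. Target induction without fluorescence points to a faulty reporter. If both rise, your mice may simply have lower basal signaling, and you can proceed using median fluorescence relative to matched negative cells, which is more reliable than percent positive.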